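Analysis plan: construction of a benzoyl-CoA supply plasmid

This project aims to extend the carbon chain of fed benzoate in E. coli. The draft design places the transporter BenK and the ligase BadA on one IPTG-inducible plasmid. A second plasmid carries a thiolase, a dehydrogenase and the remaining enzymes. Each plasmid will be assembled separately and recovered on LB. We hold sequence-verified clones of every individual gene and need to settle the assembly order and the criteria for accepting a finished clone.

Design review. We will examine every plasmid, intermediates included, for uptake and activation without a means of releasing CoA. The draft supply plasmid fails this check. Withholding IPTG and benzoate does not ensure safety, because promoters leak and yeast extract contains traces of benzoate derivatives. E. coli cannot metabolize benzoyl-CoA, so even slow synthesis could exhaust its small CoA pool and eliminate correct transformants.

Choice of consumer. Our main change is to add the thiolase and dehydrogenase to the supply plasmid. They use host cosubstrates and form thioesters that hydrolyze more readily, returning CoA. Modest activity may suffice against a trace flux, so we expect four genes to be easier to clone than two.

Assembly order. Both consumer genes will enter no later than the step that unites benK and badA. Their copies on the second plasmid can remain, but those copies offer no protection while the supply plasmid is cloned alone.

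Handling failures. Any construct that lacks a consumer and fails repeatedly will be redesigned without extended colony sequencing. Defined medium and tighter repression are untested fallbacks. To probe the explanation, we will split a two-gene transformation between defined and rich media and compare recovery of correct clones.

Acceptance. Losing either uptake or activation could also let a clone survive, so we will verify both. We will assay benzoyl-CoA formation in extracts. We will also compare growth against a transporter-free control over a benzoate series from 0 to 10 mM, with and without IPTG. Greater inhibition in the transporter strain will indicate uptake, and such inhibition without IPTG will indicate leak.

Limits. Support for this design is qualitative, and CoA depletion by substrate from the medium is inferred rather than measured. We therefore cannot calculate in advance how many colonies to screen.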